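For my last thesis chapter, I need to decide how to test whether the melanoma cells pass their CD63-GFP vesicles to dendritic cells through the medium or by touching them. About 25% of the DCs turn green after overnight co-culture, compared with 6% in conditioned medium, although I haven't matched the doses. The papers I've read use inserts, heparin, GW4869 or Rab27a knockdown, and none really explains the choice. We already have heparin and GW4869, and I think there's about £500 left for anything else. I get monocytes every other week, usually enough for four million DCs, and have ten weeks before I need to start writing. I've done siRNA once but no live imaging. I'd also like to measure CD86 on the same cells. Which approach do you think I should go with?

I'd use inserts, with a dose-matched medium control, because they test contact most directly. Heparin, GW4869 and Rab27a knockdown can affect both routes, so they wouldn't settle it.

Buy 24-well inserts with 1 µm pores, which pass vesicles better than 0.4 µm, and a CD86 antibody. Run these overnight in duplicate, with 100,000 DCs per well:

1. Culture DCs alone to set the GFP gate, adding LPS to extra wells as the CD86 control.
2. Co-culture them directly with melanoma cells.
3. Put the same number of melanoma cells in an insert above them.
4. Give them medium conditioned by that number of cells for the same time, both neat and concentrated tenfold on a 100 kDa filter.
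5. Add the concentrate above an empty insert, matching the final dose, to measure membrane losses.

That takes under two million DCs, so a pilot and three donors fit into eight weeks.

Gate on live, single CD45-positive cells, since attached melanoma cells could inflate your 25%, and compare CD86 between conditions as well as by GFP status.

If direct co-culture beats both inserts and concentrate, you can conclude that transfer is favoured by contact or proximity, though that includes phagocytosis of cell fragments. If the concentrate catches up, transfer through the medium is sufficient at a high enough dose.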